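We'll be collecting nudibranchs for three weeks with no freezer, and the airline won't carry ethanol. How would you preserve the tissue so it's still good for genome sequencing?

I'd use DESS, which is 20% DMSO and 0.25 M EDTA, saturated with NaCl. It's nonflammable and preserves marine invertebrate DNA well for months at room temperature. Make it at home, bringing the pH to about 8 with NaOH so the EDTA dissolves, and clear it with the airline using the safety data sheets.

Hold the animals without food for a day if you can, then relax them in 7% magnesium chloride hexahydrate mixed equally with seawater. Cut 2 to 3 mm pieces of foot, avoiding the gut and cerata, which carry prey DNA. Blot off the mucus and use at least five to ten volumes of DESS. Replace it after a day or two, keep the tubes cool and shaded, and freeze them at home.

That should serve well for short reads. Long reads are less predictable, so for a reference genome, a dry shipper is best if you can get it charged and its hold time covers the trip. Otherwise, bring a few animals back alive, permits allowing. RNAlater is useful for annotation samples, but collect those last, since RNA keeps only about a week at 25 °C.

Take duplicate tubes and split them between bags. Before leaving, try storing and extracting a local sea slug, because mucus often causes more trouble than preservation and may call for a CTAB extraction.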